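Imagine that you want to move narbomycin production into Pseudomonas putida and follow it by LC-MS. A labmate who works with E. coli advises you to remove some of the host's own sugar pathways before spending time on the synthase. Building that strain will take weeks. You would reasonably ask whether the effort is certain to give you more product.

For your labmate, using K207-3 in shake flasks, the answer is yes. Leave that host unedited and the desosamine genes can shrink polyketide output about thirtyfold in molar terms, with no leftover aglycone to warn you. Remove the pathways that share the TDP-sugar precursor and you get better than ten times as much narbomycin. For Pseudomonas, it isn't certain, because the benefit is established only in that E. coli lineage.

So let your own host tell you whether there is anything to recover. Grow it with the sugar genes and with an empty vector, under equal selection. Measure narbomycin and narbonolide against their respective standards, check growth and extraction, and add up the moles.

If neither culture makes much, your first job is the synthase. If both make plenty, in similar amounts, work on the synthase when conversion is full and on glycosylation when it is partial. But if the sugar genes leave you far below the control, spend those weeks, even with perfect conversion. Delete the corresponding nonessential pathways, and keep the changes if narbomycin titre climbs above the parent's.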